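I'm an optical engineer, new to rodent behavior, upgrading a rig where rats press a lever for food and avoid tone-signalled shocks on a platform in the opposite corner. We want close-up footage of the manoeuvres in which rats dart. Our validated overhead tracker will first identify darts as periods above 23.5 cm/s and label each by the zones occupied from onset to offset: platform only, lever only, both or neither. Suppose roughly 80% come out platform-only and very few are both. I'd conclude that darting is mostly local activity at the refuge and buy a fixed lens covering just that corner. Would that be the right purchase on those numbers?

The lens has to capture a whole manoeuvre, whereas the labels describe only the interval spent above 23.5 cm/s. The tracker is validated, so I am not much worried about false speeds or misplaced positions. What concerns me is whether that fast interval spans the movement to be filmed.

A rat in this task is torn between food and safety. It might leave the platform, creep toward the lever, press, turn and dash back. The approach would fall below threshold, the press and turn would interrupt any fast segment, and the animal could clear the lever zone before accelerating enough to count. That entire round trip would be scored as platform-only. A quick departure followed by braking short of the lever would get the same label. Also, platform-only means that the platform was touched and the lever zone was not, so it can include a long stretch of open floor.

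Could the darts really be local? Rapid turns and hops at the refuge are possible, but a typical platform is only about a rat's body length across, leaving little room to run. Earning the label both, meanwhile, requires high speed in the two places where the animal starts or stops. I would expect few such events even if shuttling were common, so the 80% cannot distinguish these readings.

I would not buy the corner lens on those numbers. I am confident the inference is unsafe, and think it more likely than not that the lens would crop many manoeuvres. First I would use the existing overhead tracks to plot several seconds before and after each dart, then size the field to those complete paths, expecting it to need the platform, the lever and the floor between.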